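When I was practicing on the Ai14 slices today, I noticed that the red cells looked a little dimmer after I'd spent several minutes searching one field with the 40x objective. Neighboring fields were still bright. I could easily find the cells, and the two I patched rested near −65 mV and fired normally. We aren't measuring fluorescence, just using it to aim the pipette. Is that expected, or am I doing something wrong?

That's expected, and you aren't doing anything wrong. It's ordinary photobleaching of tdTomato. The 40x objective concentrates the excitation light on a small area, so that field fades over several minutes while its neighbors stay bright. Since you only need the fluorescence for aiming, a little dimming doesn't matter, and cells resting near −65 mV and firing normally are good evidence that the tissue was fine.

It's still a useful habit to keep exposure short, because prolonged bright light can eventually stress cells. Find the region at low magnification, then use the lowest intensity that shows the cells at 40x. Ai14 is bright, so 10 to 20% LED power or a neutral density filter is often plenty, especially with the camera gain turned up. Once you've picked a cell, snap an image or mark its position on the monitor, close the shutter, and approach under IR-DIC. A brief flash just before sealing will confirm that you're on the right one.

You would only need to move to a fresh field if the illuminated cells began looking swollen or were consistently more depolarized or harder to seal than cells elsewhere. Otherwise, carry on as you are.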